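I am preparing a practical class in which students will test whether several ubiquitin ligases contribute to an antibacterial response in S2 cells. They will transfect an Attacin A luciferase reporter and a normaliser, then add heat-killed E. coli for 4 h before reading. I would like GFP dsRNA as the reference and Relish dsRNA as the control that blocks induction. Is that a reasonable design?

Confirm in a rehearsal that your Relish dsRNA suppresses induction relative to GFP, using triplicate wells with and without bacteria. Relish causes trouble when it is expected to spare a Toll response. Its knockdown lowers Spätzle-induced Drosomycin luciferase in at least one S2 stock where Imd knockdown does not, and labs' results differ, so people running that assay should check their cells. Your students will measure Attacin A after E. coli stimulation, an Imd response that Relish knockdown ought to block. Keep Relish as the blocking control and run the class as designed.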